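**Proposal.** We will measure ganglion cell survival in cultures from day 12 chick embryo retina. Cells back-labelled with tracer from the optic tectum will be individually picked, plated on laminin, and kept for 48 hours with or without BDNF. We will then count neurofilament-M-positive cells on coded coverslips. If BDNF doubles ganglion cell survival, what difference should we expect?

**Review.** I paused over the use of one marker to count one type. When other lineages share a marker, their responses get mixed into the result. Glial progenitor markers borrowed from spinal cord, for example, mostly pick out neurons in embryonic rat dorsal forebrain.

In immature chick retina, neurofilament-M temporarily labels precursors of every neuronal class. That is why counts through day 6 rely on Islet1 without Prox1, with cholinergic amacrine cells excluded once they appear.

However, the error requires those other cells to be present. You will plate only cells that sent an axon to the tectum, and ganglion cells are the only retinal cells that do. There is no second population to inflate the count or dilute the effect. Expect roughly twice as many positive cells, and use the stain as proposed.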